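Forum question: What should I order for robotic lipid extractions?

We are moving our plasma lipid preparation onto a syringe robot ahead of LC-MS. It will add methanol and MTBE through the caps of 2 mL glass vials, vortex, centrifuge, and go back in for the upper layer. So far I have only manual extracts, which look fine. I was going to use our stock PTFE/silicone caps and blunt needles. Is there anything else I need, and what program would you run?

Best answer: Order plain PTFE discs with no elastomer backing, and conical side-port needles (point style 5).

Your stock caps are inert only while their facing is intact. Repeated piercing fractures it, and vortexing then washes MTBE over the silicone behind. The extracted polysiloxanes can suppress lipid ionization and use up fragmentation scans. Expect plain discs to cut those peaks a hundredfold or more. Red rubber backing helps much less, and pre-slit caps probably won't help, since the slit exposes silicone.

The needle matters because blunt tips occasionally core the discs, leaving debris or blocking the syringe. Conical tips with a bottom port can still clog.

Run it this way:

1. Add labeled internal standards to 25 µL of plasma and bring it to 800 µL in 50% methanol.
2. Keep waiting vials near 4°C and process them promptly. The discs don't reseal, but they are workable when handled like this.
3. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase.
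4. Repeat with 600 µL of pure MTBE, collecting about 860 µL. This recovers phospholipids and lysophospholipids you would otherwise lose. Avoid premixed MTBE/methanol/water, which can separate in the reservoir.
5. Adjust the withdrawals to your actual layers, finally leaving about 100 µL of organic phase above the interface.

The size of the benefit comes from one platform and may vary with supplier, solvent, and puncture count. Check yours by putting blanks with each cap through every puncture and vortex, then comparing the peak series spaced 74.019 Da apart. Look for leaks and debris, and weigh pierced vials across your longest wait. Finish by measuring recovery, linearity, precision, and carryover.

Less background does not guarantee more identifications, and I wouldn't assume pierced discs are fit for storage. Your stock caps remain fine for ordinary injection vials.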